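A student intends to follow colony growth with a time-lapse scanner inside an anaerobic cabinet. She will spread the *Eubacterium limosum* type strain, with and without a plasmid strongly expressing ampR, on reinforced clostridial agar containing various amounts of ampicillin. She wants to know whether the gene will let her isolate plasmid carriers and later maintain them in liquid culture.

**Would identical scans for both strains rule out ampR?**

No. In this organism, ampR can fail on ampicillin agar while selecting on carbenicillin at roughly 15–25 µg/ml.

**Which plates should she add?**

She should scan both strains on 0, 10, 15, 20, 25 and 35 µg/ml carbenicillin. Wider spacing can miss a range spanning less than twofold.

**Could ampicillin serve in liquid?**

It may, at up to about 5 µg/ml. If that dose stops unmarked cells in her broth while carriers grow, she can use it. Otherwise, she should maintain carriers on carbenicillin plates.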